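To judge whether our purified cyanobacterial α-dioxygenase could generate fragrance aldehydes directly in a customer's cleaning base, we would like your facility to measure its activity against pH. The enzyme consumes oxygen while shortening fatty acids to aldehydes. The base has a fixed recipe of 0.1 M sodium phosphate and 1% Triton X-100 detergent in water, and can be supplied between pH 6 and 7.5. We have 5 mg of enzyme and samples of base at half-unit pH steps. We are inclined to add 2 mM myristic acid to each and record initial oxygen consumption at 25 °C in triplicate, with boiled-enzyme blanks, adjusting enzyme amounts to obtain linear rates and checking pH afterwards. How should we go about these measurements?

Myristic acid is barely soluble in water, so the first question is whether it will stay available during a run. Your 1% Triton is about 16 mM, far above its critical micelle concentration, giving roughly eight detergent molecules per fatty acid, which should keep it dispersed. The acid will become more ionised as the pH rises, altering its exchange between micelles and enzyme. Your curve will therefore combine substrate availability with catalytic activity. That would complicate a mechanistic interpretation, but the same partitioning will occur in the customer's fixed recipe, so it belongs in your measurement.

The reaction also consumes oxygen and releases carbon dioxide. Air-saturated water holds about 0.25 mM oxygen at 25 °C, so a closed chamber would run out after roughly an eighth of the substrate had reacted. Initial slopes use only a fraction of that supply. Neither the resulting carbon dioxide nor 2 mM fatty acid should move 0.1 M phosphate by much more than a tenth of a pH unit, even at pH 6, and your final pH check covers this.

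The enzyme itself may lose activity as it turns over or sits in detergent, bending the traces. Adjusting the amount to obtain an early linear stretch, then expressing rates per milligram, deals with that for an activity comparison. Four pH values in triplicate with matching blanks make 24 runs, so even 50 µg per run would use only 1.2 mg.

Finally, oxygen uptake precedes aldehyde formation, because the immediate product is a 2-hydroperoxy acid. This decarboxylates spontaneously, so a delay does not undermine oxygen as a measure of enzyme turnover. Background consumption by the sensor or oxidising detergent will appear in your boiled blanks and can be subtracted.

I am fairly confident that none of these effects would mislead you about activity in this base. Go ahead as planned, and compare the blank-corrected initial rates per milligram across the four pH values.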